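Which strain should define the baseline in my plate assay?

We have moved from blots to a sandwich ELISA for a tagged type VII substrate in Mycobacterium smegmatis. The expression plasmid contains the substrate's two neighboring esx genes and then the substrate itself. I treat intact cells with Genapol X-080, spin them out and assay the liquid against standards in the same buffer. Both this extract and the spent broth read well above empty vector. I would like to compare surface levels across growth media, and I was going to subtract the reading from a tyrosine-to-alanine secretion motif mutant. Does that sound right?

Best answer: I would build a plasmid lacking the two esx genes first. A motif substitution can stop a protein from appearing in broth without lowering the amount that Genapol removes. If yours behaves that way, the subtraction will give roughly zero however much protein was exported. An ELISA sees the same extract as a blot, so changing the detector does not protect you.

Removing the pair can abolish both signals while leaving the substrate detectable in cells. The reason is unsettled, although the Esx proteins might carry targeting information of their own. The support is also thin, coming from qualitative work on one protein, so qualify the strain as follows.

1. Take out both esx genes without disturbing the promoter or the substrate's ribosome-binding site, reading frame, motif or tag.
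2. For the parent and the deletion, assay whole-cell lysate, spent broth, extract and a lysate of the extracted pellet. Negative broth alone says too little about the extract.
3. Check that the deletion makes enough substrate that you would have noticed it in the extract. Do not expect it to pile up inside.
4. Measure a cytosolic marker to detect lysis and a native surface protein to verify extraction and general export. Blots are fine for these.
5. Adopt the strain as your baseline if its cells are positive while its broth and extract both read like empty vector.

If the extract still reads high, do not simply subtract it. Chromosomal Esx proteins could be standing in, export could be independent of the pair, or the detergent could be extracting nonspecifically. Test a mutant of the secretion system concerned.

Don't substitute a soluble versus insoluble split, which may look identical in both strains. Finally, back up the word "surface" by staining intact bacteria, because extraction and antibody access can disagree.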